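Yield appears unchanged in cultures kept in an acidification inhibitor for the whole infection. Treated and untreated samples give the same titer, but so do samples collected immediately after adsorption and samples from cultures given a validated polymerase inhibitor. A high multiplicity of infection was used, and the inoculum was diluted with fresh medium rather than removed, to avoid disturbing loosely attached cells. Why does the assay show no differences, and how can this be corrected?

You are almost certainly titrating leftover inoculum. Dilution leaves the input virus in the culture, and at high multiplicity it can swamp the progeny. The matching post-adsorption and polymerase inhibitor titers show that no new production is being detected, so the acidification inhibitor remains untested.

- Remove the inoculum and wash three times. For loose cells, pellet at about 200 × g for 5 minutes between washes, or use poly-D-lysine plates. Keep the inhibitor in washes and replacement medium.
- If background persists, lower the multiplicity to 1 to 3, or to 0.01 for a multicycle assay.

Pilot this with a post-wash baseline, aiming for untreated titers at least 100-fold above both baseline and the polymerase inhibitor control. If they still don't rise, harvest later, titrate cell-associated virus and check that the cells are permissive.

If the assay then works but yield is still unchanged, try starting the inhibitor at several times around the exponential rise before calling acidification dispensable, since continuous exposure may hide a sensitive step.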